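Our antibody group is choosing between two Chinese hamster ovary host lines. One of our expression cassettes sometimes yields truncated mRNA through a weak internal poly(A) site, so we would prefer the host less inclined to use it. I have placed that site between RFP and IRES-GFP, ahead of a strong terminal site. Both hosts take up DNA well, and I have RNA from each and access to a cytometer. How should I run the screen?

Most people would start with a two-day transient transfection. That could produce a false tie, because unintegrated reporters can conceal host differences even while distinguishing weak sites from strong ones. Compare chromosomal copies instead.

Build doxycycline-inducible piggyBac versions with and without your internal site, including rtTA and a selection marker. Introduce each with transposase into both hosts, keeping three independent polyclonal pools apiece. Maintain selection for around two weeks. An unselected flask without transposase tells you when residual plasmid has disappeared, as it loses inducible fluorescence.

Sample between 24 and 72 hours of induction to find a steady ratio, then assay the hosts side by side, typically at 48 hours. Score each replicate pool as median log2(RFP/GFP) in RFP-expressing cells, less that host's site-free value. The lower-scoring host cuts less often at your site.

The supporting evidence is slim and may not carry over to hamster cells. Before committing, check the ranking against endogenous isoform ratios in your RNA, including intronic sites.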